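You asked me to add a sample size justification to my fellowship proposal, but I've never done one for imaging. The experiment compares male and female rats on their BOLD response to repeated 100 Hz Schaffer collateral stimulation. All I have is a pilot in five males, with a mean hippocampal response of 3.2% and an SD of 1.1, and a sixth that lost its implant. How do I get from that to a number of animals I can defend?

Base it on the smallest sex difference worth detecting, using the pilot for variability. I'd propose 38 per sex for a 25% difference.

1. Justify that difference biologically. Here it is 0.8 percentage points, or 0.73 SD.
2. A two-sided t test with alpha 0.05 and 80% power needs 31 per sex, which you can reproduce in G*Power.
3. Allowing for one loss in six gives 38. If that's unaffordable, 21 per sex (17 usable) detects about 35%.
4. Acknowledge that five males give a rough SD, and that 1.4 would require about 50 usable per sex. Plan a blinded variance check halfway.

Define one outcome per rat, such as the mean of the late, stable trains, and check the pilot train by train first, since 100 Hz can cause potentiation or afterdischarges that inflate the SD. If only some rats have a prolonged first response, their late responses may differ too. In that case, plan to compare sexes within each class as well as overall, using the within-class SD and provisionally allowing half your animals per class.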